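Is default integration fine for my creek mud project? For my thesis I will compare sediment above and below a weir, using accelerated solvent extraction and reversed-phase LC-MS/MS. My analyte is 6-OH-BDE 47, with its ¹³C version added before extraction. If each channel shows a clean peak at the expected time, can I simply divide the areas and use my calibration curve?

Yes. The compound that calls for something else in this kind of sediment analysis is 6'-OH-BDE 100. Going by one lab's observations, it and its label each have an earlier companion peak, which gets added in before taking the ratio. You are measuring 6-OH-BDE 47, and standard isotope dilution works well for that congener. Divide the expected native peak's area by the labeled peak's area, read the amount from your curve, and divide by dry sediment mass for each site above and below the weir.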